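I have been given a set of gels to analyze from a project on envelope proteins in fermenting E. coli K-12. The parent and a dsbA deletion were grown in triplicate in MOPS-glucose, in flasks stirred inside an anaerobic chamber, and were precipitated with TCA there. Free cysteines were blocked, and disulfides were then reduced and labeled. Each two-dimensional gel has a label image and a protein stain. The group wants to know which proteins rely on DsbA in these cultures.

The standard analysis divides each spot's label per unit protein in the parent by that in the mutant, and its weakness is that it can miss substrates in aerated cells. Given plenty of oxygen, some proteins gain disulfides without DsbA faster than the cells double, so the mutant looks almost normal. Had these flasks been shaken in room air, I would ask for another pair grown in completely filled, sealed tubes.

These cells, however, grew in an anaerobic chamber and met the acid before leaving it. Air had no chance to stand in for DsbA, so I can use the gels I have.

I will scale both images to abundant cytoplasmic spots such as EF-Tu, GapA and GroEL, since total label itself falls when DsbA is missing. Then I will calculate label over stain for every spot and divide parent by mutant. Ratios of at least 1.5 that hold across replicates go on my candidate list, to be checked for envelope localization and conserved cysteine pairs. I will also flag vanished spots, which may be degraded substrates.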